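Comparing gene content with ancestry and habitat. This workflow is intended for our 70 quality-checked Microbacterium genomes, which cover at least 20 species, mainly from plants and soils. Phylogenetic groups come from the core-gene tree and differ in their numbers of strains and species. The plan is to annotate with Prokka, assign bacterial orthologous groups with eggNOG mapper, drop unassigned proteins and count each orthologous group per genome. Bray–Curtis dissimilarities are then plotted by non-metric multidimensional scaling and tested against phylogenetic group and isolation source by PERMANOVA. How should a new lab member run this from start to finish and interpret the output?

From the bacterium's side, isolation, culture and waiting before extraction change expression within minutes but leave gene content essentially intact. An occasional lost plasmid is small against roughly 3,000 genes and the differences among 20 species, so the genomes still represent the state of interest.

Unequal spread deserves more thought. A group containing many species will be more dispersed than a cluster of close strains, and PERMANOVA can respond to this when group sizes differ. To create the ancestry result, however, the groups would need nearly the same average gene content. That is unlikely across lineages that have long inherited separate gains and losses. Dispersion may shift the statistics without explaining away distinct clusters. Relatives may also share habitats, which is handled by fitting both factors together.

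The workflow can therefore run as planned. Annotate all 70 genomes with identical Prokka settings, run eggNOG mapper against one database version, and take each protein's orthologous group at the Bacteria level. Drop unassigned proteins, recording the fraction lost, and build a genome-by-group count table. In R's vegan package, calculate Bray–Curtis dissimilarities with vegdist and run metaMDS on them from multiple starts, seeking stress below about 0.2. Colour points by phylogenetic group and shape them by source. Run adonis2 on the dissimilarities themselves, with both factors, marginal tests and at least 999 permutations, and inspect spread with betadisper.

Each marginal R² is the share of variation associated with that factor after allowing for the other. A significant group term with separated clusters means gene content tracks ancestry, the likeliest result, whereas overlapping clouds of different widths would indicate differing variability. A significant source term indicates a habitat association beyond those broad groups, without proving adaptation, and a weak one leaves room for a few habitat-specific or unassigned genes.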